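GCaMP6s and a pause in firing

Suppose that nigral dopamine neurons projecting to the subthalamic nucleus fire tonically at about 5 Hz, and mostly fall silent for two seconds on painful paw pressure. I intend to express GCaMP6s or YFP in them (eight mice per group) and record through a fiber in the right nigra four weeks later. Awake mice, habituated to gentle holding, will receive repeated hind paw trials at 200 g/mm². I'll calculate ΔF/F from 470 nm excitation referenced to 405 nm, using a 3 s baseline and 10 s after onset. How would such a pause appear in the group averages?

At 5 Hz, spikes arrive every 200 ms, while GCaMP6s fluorescence decays over roughly a second or two. I therefore expect the baseline to be a sustained, elevated signal, smoothed across many neurons, with room to fall when firing stops.

Could the indicator be too slow to reveal the pause? Its decay would have to be much longer than two seconds. With an effective time constant of roughly one to two seconds, silence would remove about 60 to 85% of the spike-dependent fluorescence. Background, resting fluorescence and cells that keep firing will make the measured fraction much smaller, but the dip should survive.

I also wonder whether paw withdrawal could bend the fiber or shift the brain enough to imitate that dip. To mislead, the artifact would have to survive the 405 nm correction and appear in GCaMP6s mice while being absent from identically handled YFP mice. Habituation limits struggling, and both groups should move alike, so that seems unlikely. Any residual movement or blood volume effect should show in the YFP average.

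I expect the GCaMP6s average to show a negative ΔF/F deflection, beginning within a few hundred milliseconds of the pause and reaching its lowest point around two seconds, or slightly later. Its depth might be a few percent, as a rough estimate. It should recover over the next few seconds, within your ten-second window, overshooting only if firing rebounds. The YFP average should stay approximately flat, so the pause will appear as a rounded, delayed dip specific to GCaMP6s.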